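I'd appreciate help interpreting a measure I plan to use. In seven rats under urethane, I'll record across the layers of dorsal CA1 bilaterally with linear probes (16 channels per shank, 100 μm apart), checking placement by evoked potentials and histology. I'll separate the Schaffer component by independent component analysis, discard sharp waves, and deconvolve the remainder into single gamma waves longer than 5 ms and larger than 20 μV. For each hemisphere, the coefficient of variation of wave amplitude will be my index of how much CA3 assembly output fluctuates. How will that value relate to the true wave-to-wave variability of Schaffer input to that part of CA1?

The Schaffer component measures summed synaptic current in stratum radiatum, which grows with the number and synchrony of active CA3 inputs. If that input were identical on every cycle, could amplitudes still vary substantially?

They could if successive waves arose at different distances from the probe. However, Schaffer axons spread widely and end in a fixed dendritic band, which the 1.5 mm array spans. The component's amplitude comes from a stable profile across channels, so it depends little on distance to any one contact. Geometry would dominate only if waves occupied small, shifting patches, which is unlikely for such a divergent projection. Differences in how strongly assemblies innervate the recorded region are themselves real variation in local input.

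Noise and imperfect separation would also give constant input some apparent variability, but independent errors add in quadrature. As a rough illustration, an error of 15% of mean amplitude raises a true coefficient of 0.50 to only 0.52.

The 20 μV threshold acts the other way by removing small waves. For a right-skewed distribution averaging roughly 100 μV, a plausible scale for radiatum gamma, it would lower 0.50 to about 0.49. The loss would become important if the mean were nearer 40 μV, which would show as a histogram cut off near its peak.

The coefficient should therefore approximate the true relative wave-to-wave variability of local Schaffer input during gamma outside sharp waves, with small biases in opposing directions. It is a reasonable index of fluctuating CA3 output as received by that part of CA1.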